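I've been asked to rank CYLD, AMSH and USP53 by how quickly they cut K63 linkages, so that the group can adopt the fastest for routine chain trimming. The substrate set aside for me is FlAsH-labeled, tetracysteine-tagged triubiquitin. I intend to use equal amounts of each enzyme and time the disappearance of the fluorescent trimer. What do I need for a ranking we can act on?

A fluorescent label can slow the cleavage it reports. FlAsH labeling does this to K63 triubiquitin with the USP54 catalytic domain. My three enzymes may or may not share that sensitivity, but unequal slowing could scramble their order. So each gets labeled and unlabeled chains side by side on a Coomassie gel, with identical buffer, concentrations and sampling times, before I give a sluggish one extra protein. Any lag sends me to TAMRA–maleimide on a lone C-terminal cysteine of the proximal ubiquitin, which USP53 accepts, and another check of all three. I'll rank them by fluorescence only on chains that pass with every enzyme.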